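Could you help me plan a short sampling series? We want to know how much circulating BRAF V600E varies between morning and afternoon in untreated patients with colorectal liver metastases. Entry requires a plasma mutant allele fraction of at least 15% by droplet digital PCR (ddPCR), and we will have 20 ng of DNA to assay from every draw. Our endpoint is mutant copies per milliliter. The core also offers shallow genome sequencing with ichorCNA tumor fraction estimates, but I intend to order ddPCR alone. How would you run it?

A clearly positive mutation can be followed directly by ddPCR, given controls and enough DNA. Yours qualifies comfortably. At about 300 genome copies per nanogram, 20 ng holds 6,000 copies of the locus, and a 15% allele fraction makes about 900 of them mutant. Even a tenfold drop would leave plenty to count.

The trouble in this cancer comes when a negative ddPCR is taken to mean that tumor DNA is absent. Some such samples score above 5% by ichorCNA, which works from chromosome gains and losses, and interpreting them takes background measurements and independent tumor markers. Your patients enter strongly positive, and your endpoint is the mutation itself, so the ordinary workflow applies.

1. Draw blood at fixed times, using one tube type and the same delay before spinning. This keeps handling differences from looking like daily variation.

2. Extract equal plasma volumes by one method, and record the plasma and elution volumes.

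3. Load your 20 ng, noting how many microliters of eluate that takes. Put all of a patient's draws on the same plate.

4. Include the usual no-template, wild-type and mutant controls, and use them to set consistent droplet thresholds.

5. Multiply the software's Poisson-corrected mutant concentration by the reaction volume to get copies per reaction. Multiply that by total eluate volume over eluate volume loaded, then divide by the milliliters of plasma extracted.

6. Calculate each patient's afternoon-to-morning ratio with its confidence interval, and summarize the ratios on a log scale. List allele fractions alongside, since those also respond to changes in normal DNA.

Copy number estimates would add nothing to this endpoint. Place the order for ddPCR alone.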